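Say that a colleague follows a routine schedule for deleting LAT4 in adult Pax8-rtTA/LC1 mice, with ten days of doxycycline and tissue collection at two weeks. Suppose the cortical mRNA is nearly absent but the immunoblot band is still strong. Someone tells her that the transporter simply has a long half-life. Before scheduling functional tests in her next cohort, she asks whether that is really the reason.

Slow turnover could explain it, but that has not been demonstrated, and her blot would not measure a half-life. The delay itself is established. About two thirds of cortical LAT4 is still there at two weeks, despite the near absence of its message. The weakness in her routine is therefore its date, since a functional test at that point could make the transporter seem less important than it is.

She can correct this without knowing the mechanism. Knockouts and control littermates should receive 2 mg/mL doxycycline in 2% sucrose water for ten days, followed by a booster on days 28–30. Five weeks after the first dose, she can expect about 90% of the protein to be gone from cortex.

She should then dissect cortex from a few mice of each genotype, leaving out the medulla, which empties sooner. The same samples should supply RNA and membrane fractions. After normalizing the bands to β-actin, she subtracts the knockout-to-control ratio from one. With message and protein each reduced by roughly 90%, she should start the functional tests.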